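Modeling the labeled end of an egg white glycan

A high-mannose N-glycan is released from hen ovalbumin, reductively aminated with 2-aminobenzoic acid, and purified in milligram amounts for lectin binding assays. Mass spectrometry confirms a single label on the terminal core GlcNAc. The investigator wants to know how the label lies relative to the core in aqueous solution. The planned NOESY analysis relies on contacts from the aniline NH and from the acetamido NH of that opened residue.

Begin with a pH survey that extends well into alkaline solution. Generic exchange rates favor pH 7.5 to 8 and predict loss of the amide beyond 9, but they can mislead for this linker. Protonation probably keeps the aniline NH exchanging in weak alkali, while the sugar amide withstands more base than expected. The best starting estimate is pH 9.4. It is borrowed from one hyaluronan derivative, so it must be checked for this glycan, buffer and temperature, and lower values may also prove useful.

Calculation should not narrow the survey. With kA as the aniline's acid-catalyzed constant and kB as the amide's base-catalyzed constant, the rates cross at pH = [pKw + log10(kA/kB)]/2. An order of magnitude of uncertainty in each allows a unit of error either way.

1. Take up the glycan in 95% H2O and 5% D2O.
2. At the intended NOESY temperature, acquire 1D spectra at pH 6, 7, 8 and 8.5, then about every 0.2 unit up to 10. Lower the temperature if signals are barely visible.
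3. Plot the height and width of both linker NH peaks. Exchange at rate k contributes about k/π hertz. Do not use the intact core GlcNAc amide as a proxy. Record the NOESY where the limiting peak is strongest.
4. Obtain proton and carbon assignments at the selected pH and at pH 6. Close agreement supports using the model for neutral binding assays. Otherwise, it may represent only the alkaline state.
5. Adopt known conformations for residues whose shifts match the free glycan's. Fit the opened residue as an ensemble against its own NOEs and three-bond couplings.
6. Determine NH temperature coefficients. A small magnitude for the aniline, around 3 ppb/K or less, points to hydrogen bonding with the ortho carboxylate.

Keep the free reference glycan near neutrality, since its reducing end can epimerize or degrade in base. Any change of label, particularly to 3- or 4-aminobenzoic acid, requires a new survey.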